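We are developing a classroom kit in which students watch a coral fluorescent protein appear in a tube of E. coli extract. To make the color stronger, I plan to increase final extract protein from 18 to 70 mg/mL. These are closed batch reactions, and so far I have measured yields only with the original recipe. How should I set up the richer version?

The usual move is to keep the premix and retune magnesium, but this can sharply reduce yield because concentrated extract needs more NTPs. Test 1×, 2× and 3× NTPs at both extract levels, where 1× is 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Then retune magnesium. Expect the higher doses to help at 70 mg/mL even if they inhibit at 18. Evidence across reporters is thin, so confirm with yours. You will probably approach the original yield without getting much stronger color.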